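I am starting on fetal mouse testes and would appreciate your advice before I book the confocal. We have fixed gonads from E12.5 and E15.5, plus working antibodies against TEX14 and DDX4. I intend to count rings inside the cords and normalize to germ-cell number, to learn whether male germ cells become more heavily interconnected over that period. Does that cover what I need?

Add RacGAP and count with it. In ovaries, TEX14 accumulates slowly and misses about half of early bridges, so maturation can look like rising connectivity. That lag is not established for testes, so measure it at both ages.

With TEX14 hidden, count RacGAP rings joining two germ cells, confirming their positions in three dimensions to exclude midbodies and remnants. Then score each for TEX14, counting patches as positive. Report RacGAP bridges per germ cell as abundance and the TEX14-positive fraction as maturity. Never require both markers to accept a bridge.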